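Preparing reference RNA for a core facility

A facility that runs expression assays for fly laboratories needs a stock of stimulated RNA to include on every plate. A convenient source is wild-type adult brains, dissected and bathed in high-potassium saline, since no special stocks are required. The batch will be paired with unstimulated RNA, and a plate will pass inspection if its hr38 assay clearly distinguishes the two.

The difference between such stocks is set by how much transcript the brains make before lysis. Potassium elicits this RNA more slowly than optogenetic or thermogenetic stimulation does. Borrowing their one-hour incubation leaves hr38 only a cycle or so from baseline, and ordinary scatter may then fail good plates. Keep the brains in osmotically balanced saline with 85–90 mM KCl for about 90 minutes, then lyse them alongside time-matched controls. The optimum is uncertain, so verify the separation in a small batch before preparing the full stock.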